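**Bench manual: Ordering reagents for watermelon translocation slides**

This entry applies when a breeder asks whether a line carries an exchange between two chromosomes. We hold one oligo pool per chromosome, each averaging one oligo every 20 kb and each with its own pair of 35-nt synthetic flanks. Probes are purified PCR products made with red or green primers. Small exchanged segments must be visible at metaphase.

1. For each colour, buy four secondary oligos: both flanks and their reverse complements. The two probe strands present four binding sites, and two secondaries would fill only half.
2. Specify the matching dye at both ends. This lifts the ceiling to five dyes per strand, against three with two secondaries.
3. Heat secondaries and probe together, then hybridize once on the denatured slide. Keep the complementary secondaries in, since they add signal despite being able to anneal.
4. Photograph a two-secondary control with identical settings, as the benefit needs confirming in watermelon.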